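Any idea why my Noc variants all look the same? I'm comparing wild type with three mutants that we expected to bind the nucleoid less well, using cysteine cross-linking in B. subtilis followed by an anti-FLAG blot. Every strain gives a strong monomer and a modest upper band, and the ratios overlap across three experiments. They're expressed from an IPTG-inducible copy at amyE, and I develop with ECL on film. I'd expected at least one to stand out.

My first suspect is the film. It has a narrow linear range, so a strong monomer band is probably saturated and the ratios are unreliable. Run a twofold dilution series of a leftover wild-type sample, down to 1/16, on a digital imager or with a fluorescent secondary antibody. Then rerun the variants at a loading where both bands scale with the amount loaded.

If they still match, the cross-link may not report what your mutations change. Depending on the cysteine position, it measures dimerisation or clamp closure, and neither necessarily tracks nucleoid binding. Run a CTP-binding mutant as a negative control, along with cysteine-free and no-cross-linker samples. If the CTP-binding mutant looks like wild type, the assay isn't reporting loading under these conditions.

Expression could also hide a defect, since excess Noc can compensate for weak binding or swamp the loaded pool with free protein. Try about 10, 30 and 100 µM IPTG and use the lowest level at which wild type complements. Delete native noc if it is still present, because mixed dimers can mask mutant behaviour.

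For a direct answer, use your FLAG strains for ChIP-qPCR at two or three Noc-binding sites, with a terminus region and an untagged strain as negatives. If that also shows no difference at modest expression, the mutants may simply bind normally.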